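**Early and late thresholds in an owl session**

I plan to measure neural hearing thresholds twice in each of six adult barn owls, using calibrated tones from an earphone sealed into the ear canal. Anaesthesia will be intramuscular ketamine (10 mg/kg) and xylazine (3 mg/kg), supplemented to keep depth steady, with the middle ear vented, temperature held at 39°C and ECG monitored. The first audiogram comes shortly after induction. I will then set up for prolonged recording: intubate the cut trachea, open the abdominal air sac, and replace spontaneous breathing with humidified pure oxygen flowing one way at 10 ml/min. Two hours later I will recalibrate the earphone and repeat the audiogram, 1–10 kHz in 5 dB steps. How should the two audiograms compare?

A tone passes from earphone to eardrum, through the middle ear to the hair cells, and emerges as synchronized nerve firing. Recalibration controls delivery, and venting prevents pressure from stiffening the middle ear. With temperature and anaesthetic depth steady, drift from these sources should be roughly one 5 dB step at most.

Transduction and synaptic transmission also depend on blood gases. One-way ventilation suits bird lungs, but the flow must be adequate. An owl of roughly 350 g consumes about 4–6 ml of oxygen per minute, which 10 ml/min nominally covers. It also produces roughly 3–5 ml of carbon dioxide per minute, which must leave in that stream or remain in the body. Clearing it would require an outflow containing about 30–50% carbon dioxide, against a normal 4–5%. Even with metabolism halved, blood carbon dioxide would head above 100 mmHg. Tissue storage delays this by only tens of minutes, and any breathing efforts through the opened air sac are an unreliable rescue. The resulting severe acidosis would depress cochlear, neural and cardiac function.

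The late audiogram should therefore show clearly higher thresholds, possibly with absent responses, and some owls may die before it is recorded. The exact shift cannot be predicted, but it would reflect inadequate ventilation. The flow should be raised before proceeding, to roughly 150–300 ml/min, then adjusted using blood gases or outflow carbon dioxide. With that correction, the two audiograms should agree within about 5 dB.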